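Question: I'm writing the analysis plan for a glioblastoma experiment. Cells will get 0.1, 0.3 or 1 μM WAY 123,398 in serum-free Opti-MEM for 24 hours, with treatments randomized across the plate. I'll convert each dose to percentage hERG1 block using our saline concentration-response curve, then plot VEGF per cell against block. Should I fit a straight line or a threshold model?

Best answer: Plate position would be the standard objection to a dose trend, but you've randomized it. The weak point is your horizontal axis, which is inferred from a calibration made in a different solution. Such a conversion holds only if the compound is equally active in both. If it's less active in the experiment, every point is credited with inhibition that never occurred.

Your saline curve will put 1 μM near 90% block. In warm Opti-MEM, that dose blocks far less after only 15 minutes, serum-free though the medium is. Whether the drug binds to something or decomposes hasn't been settled. A line would come out too shallow, and a threshold fit could suggest that cells secrete normally with almost no current.

Build the axis from block measured with incubated medium before choosing a model. Extend your doses to around 40 μM, treating that as a range to explore, since the size of the potency shift isn't known. Test each in fresh saline, after 15 minutes in medium, and after 24 hours in medium with cells. Clamp hERG1-expressing cells at 0 mV for 10 seconds, read the tail at −120 mV, and calculate 100 × (1 − current with drug / current without drug), with plain medium as a control.

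Then see whether VEGF follows those values, across a series whose top dose still blocks strongly at the end. A flat plot that never reaches strong measured block should be reported as inconclusive.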